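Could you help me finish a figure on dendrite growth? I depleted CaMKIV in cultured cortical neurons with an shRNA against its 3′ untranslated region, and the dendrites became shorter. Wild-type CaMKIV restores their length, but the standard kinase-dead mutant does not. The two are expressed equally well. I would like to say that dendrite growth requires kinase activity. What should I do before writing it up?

Failed rescue can arise from lost catalysis or from altered conformation or binding, and equal expression cannot distinguish these. Disable CaMKIV by another route: substitute a single calmodulin-contacting residue in its regulatory region, leaving the active site intact. Express this beside your existing constructs at matched levels, then measure dendrite length and kinase activity in stimulated neurons. Check carefully for residual or calmodulin-independent activity.

If a verified inactive variant rescues, catalysis is probably dispensable despite your first mutant. If every route fails, a requirement is more plausible but unproven. For now, report it as unresolved.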